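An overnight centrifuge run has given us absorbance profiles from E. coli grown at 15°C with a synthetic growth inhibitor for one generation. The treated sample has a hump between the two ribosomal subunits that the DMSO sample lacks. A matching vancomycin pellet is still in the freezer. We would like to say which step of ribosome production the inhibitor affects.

Calling the hump a stalled 50S precursor could mistake cell damage for an assembly defect. Absorbance counts old and new RNA alike, so the signal at 40S is the sum of unfinished subunits and anything else sedimenting there. Even vancomycin, which targets the wall, can add such a particle after a generation at 15°C. Lysis is the suspected cause, and the evidence is thin, so run that frozen pellet.

Each way of separating the contributions follows from how precursors arise.

1. A block traps new RNA promptly, whereas damage can build slowly. Add [14C]-uridine with the drug and sample at 1%, 15% and 100% of a doubling. Include DMSO, vancomycin and chloramphenicol, since translation inhibitors also generate particles. Use earlier samples if turbidity falls or vancomycin gives a peak.
2. Construction leaves marks. Measure immature/total rRNA by primer extension against matching DMSO fractions, and seek factors such as DeaD by mass spectrometry. Missing proteins alone could mean degradation.
3. Productive intermediates become ribosomes. Wash out the drug, add 1000-fold excess unlabeled uridine, and follow the label for three hours beside a DMSO chase.

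Confirm that translation remains intact before calling the effect direct.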